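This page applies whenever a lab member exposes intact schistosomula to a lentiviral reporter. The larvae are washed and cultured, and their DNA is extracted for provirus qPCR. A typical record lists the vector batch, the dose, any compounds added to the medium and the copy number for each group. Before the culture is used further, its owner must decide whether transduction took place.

Base acceptance on heat inactivation and sequenced junctions.

1. Run DNase-treated vector beside an identical dose heated at 65°C for two hours. Signal that survives heating suggests carryover.
2. Confirm junctions between the vector's terminal CA and worm DNA, because active particles can also deliver DNA that never integrates.
3. Never reject a culture solely because antiretrovirals had no effect. Expect similar treated and untreated values even after integration, including with activation-independent drugs such as nevirapine. This expectation rests on little evidence, so test sensitivity afresh in other stages or dissociated cells.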